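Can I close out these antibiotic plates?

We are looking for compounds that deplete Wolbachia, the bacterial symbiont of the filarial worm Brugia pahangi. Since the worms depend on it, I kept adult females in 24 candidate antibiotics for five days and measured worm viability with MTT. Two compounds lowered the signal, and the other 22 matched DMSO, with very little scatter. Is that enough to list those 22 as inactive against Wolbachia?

No. You can list them as having no effect on worm viability over five days, with activity against Wolbachia undetermined.

A worm carries a great many bacteria and can lose a large share of them while its metabolism looks normal. Dependence over a lifetime does not guarantee a response within a week. Your best antibiotic could be among the 22, and low scatter only tells you that you measured the worms precisely. The two apparent hits are also unresolved, because they may simply poison the worm.

The essential change is to measure the bacteria for all 24 compounds.

1. Repeat the treatment with DMSO and doxycycline controls, using several worms per condition in three independent experiments. Choose an exposure long enough for doxycycline to give clear bacterial depletion.
2. Measure load in each worm by qPCR, dividing copies of a single-copy Wolbachia gene by copies of a single-copy worm gene. Scoring worms as positive or negative would miss partial depletion.
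3. Measure viability in worms treated in parallel.
4. Calculate depletion as 1 − (treated load / DMSO load), and plot it against viability relative to DMSO.
5. Call hits on depletion alone, using a cutoff drawn from your controls, such as three standard deviations from the DMSO mean.
6. Then sort the hits by viability. Depletion in healthy worms counts as activity. Where both measures fall, check for general toxicity in cells that lack Wolbachia.
7. Retest hits at lower concentrations in a fresh batch of worms, and confirm by staining that the bacteria have diminished.

Do not save effort by running qPCR only on the two compounds that lowered MTT, since that would preserve every false negative. You may find that all 22 really are inactive, but the present data cannot tell you. Any depletion you do find will need separate work to show that it lasts or occurs in animals.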